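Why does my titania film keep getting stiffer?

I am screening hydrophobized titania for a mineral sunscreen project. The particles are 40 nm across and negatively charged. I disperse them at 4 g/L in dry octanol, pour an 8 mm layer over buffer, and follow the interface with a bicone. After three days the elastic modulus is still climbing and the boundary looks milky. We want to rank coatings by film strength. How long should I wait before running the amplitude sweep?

Best answer: Hold off on the sweep, because you may be shearing sediment. Octanol takes up water, which appears to weaken the repulsion between charged particles. They clump and fall onto the interface, even if its usually negative charge prevents adsorption. The bicone registers the growing pile as a stiffening film.

A Stokes estimate for single particles misses these faster clumps. Presaturating the octanol may make matters worse by supplying the water from the outset. Do this instead.

1. Stand your titania in dry, partly wet and saturated octanol, and in dry octanol over buffer, for three days. Use 8 mm of oil and vessels of the same material as your cell, since plastic tubes can hide settling. Follow haze and supernatant concentration. This test matters most.

2. Convert the concentration lost, Δc, into monolayers using N ≈ ΔcH/(0.6ρd), where H is oil depth, ρ is particle density and d is diameter. Taking ρ as 4,000 kg/m³, losing just a tenth of your particles would deposit about 30 layers.

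3. If water promotes settling, start with dried oil and compare coatings only before appreciable deposition. A sweep on sediment does not measure film strength.

4. Measure pendant drop tension against particle-free oil at several pH values, ideally with positive particles as a control. A decrease supports adsorption once impurities are excluded, although an unchanged value leaves sparse adsorption possible.

5. If the tension is unchanged alongside your haze and missing plateau, report probable sedimentation with no evidence of spontaneous adsorption.

The evidence for this mechanism is indirect and comes from silica in octanol, so let your own vessels set the time limit for titania. Your particles may still stabilize a cream, because vigorous mixing can overcome the barrier to adsorption.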